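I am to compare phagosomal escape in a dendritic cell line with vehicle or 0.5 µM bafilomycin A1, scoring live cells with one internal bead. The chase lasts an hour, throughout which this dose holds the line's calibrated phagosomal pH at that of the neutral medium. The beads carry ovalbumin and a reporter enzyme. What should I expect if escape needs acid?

Most people would worry about the drug reducing uptake, but every cell I score has exactly one bead.

I notice that an inhibitor is serving as my zero. That misleads when some activity survives and the response is sensitive enough to use it. Bafilomycin at this dose can leave dendritic phagosomes slightly acidic, probably explaining why escape can persist under it yet vanish with ammonium chloride. Labs differ on this, so each system needs its pH checked before a null means more than "strong acidification is not required".

But mine has that check: calibrated pH, in this line, at this dose, over the whole hour. There is no leftover acidity to drive anything.

If escape needs acid, then, I expect it to drop towards background. I'll run the two groups as planned, and read unchanged escape as showing that acidification is dispensable within my assay's sensitivity.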